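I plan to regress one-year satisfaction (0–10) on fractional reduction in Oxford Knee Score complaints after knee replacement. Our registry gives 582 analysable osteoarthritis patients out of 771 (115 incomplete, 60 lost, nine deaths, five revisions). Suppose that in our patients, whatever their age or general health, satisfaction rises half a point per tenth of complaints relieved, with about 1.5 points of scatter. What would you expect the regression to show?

A patient at one year rates satisfaction according to how much trouble has gone, and under the stated assumption does so in the same way whether young, old, fit or frail. Losing 189 of 771 patients could leave a younger, healthier sample, but that would shift the average results without changing the slope.

Dropout would matter more if unhappy patients withheld their forms even at the same level of relief. The five revisions are too few to have much influence, and the 175 incomplete or lost cases would need to depart strongly and systematically from the line to overturn it. Nothing given suggests that. A patient already scoring ten also cannot report further satisfaction, but this should cause only mild flattening at the top.

For precision, a rough standard deviation of 0.25 in fractional relief gives a slope standard error of 1.5 divided by (0.25 × √582), or about 0.25.

The regression should therefore show a clear positive slope near 5 points per unit of fractional reduction, or 0.5 per tenth, with a 95% interval of roughly 0.45–0.55 per tenth and p far below 0.001. Residual scatter should be about 1.5 points, and R² roughly 0.4, depending on the actual spread of relief.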